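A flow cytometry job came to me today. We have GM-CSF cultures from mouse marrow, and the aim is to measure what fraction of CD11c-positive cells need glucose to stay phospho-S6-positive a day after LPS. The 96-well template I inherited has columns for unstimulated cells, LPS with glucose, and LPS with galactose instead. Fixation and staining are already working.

Counting cells individually will not help if the medium never causes the shortage I want to study. On galactose, these cells shut down nitric oxide production and regain enough respiration to keep AMPK from restraining mTORC1. They should stay in the pS6-positive gate, and I would badly underestimate the glucose-dependent fraction.

The essential change is to add columns in which glucose alone is reduced, from 10 mM through 5, 2 and 1 mM to zero. All stimulated wells will get 8 hours of LPS in normal medium, a wash, and about 20 hours in test medium with dialysed serum. I will gate on live CD11c-positive cells, set the pS6-negative boundary using 20 nM rapamycin, and compare each positive fraction with that at 10 mM glucose.

Galactose can stay as a control for restricted glycolysis with energy preserved. Since the expected pattern comes from qualitative blots, I cannot predict percentages. I will blot parallel wells to confirm that pACC climbs as pS6K declines.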